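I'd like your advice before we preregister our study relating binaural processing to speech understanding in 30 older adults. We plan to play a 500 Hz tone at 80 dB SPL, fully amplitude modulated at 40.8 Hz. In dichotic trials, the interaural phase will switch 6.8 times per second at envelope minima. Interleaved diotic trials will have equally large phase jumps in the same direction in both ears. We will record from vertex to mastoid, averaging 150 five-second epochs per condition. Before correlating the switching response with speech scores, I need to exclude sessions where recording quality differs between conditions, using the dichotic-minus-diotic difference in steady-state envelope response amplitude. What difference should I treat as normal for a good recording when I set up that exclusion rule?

Should I expect zero? It is tempting, since both conditions have the same level, envelope and size of phase jump in each ear. Switching at envelope minima limits transients, and interleaving should spread electrode drift and drowsiness evenly. But zero also requires the brain to produce the same signal at 40.8 Hz in both conditions.

Does it have to? No, because the envelope response comes partly from binaurally sensitive neurons. Changing interaural phase could alter their firing or briefly disrupt their steady-state synchrony, lowering the averaged amplitude in a flawless recording. Diotic jumps control for what happens at each ear, but leave this binaural effect unmatched.

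Can the switching response itself reach the envelope frequency? It can, since 6 × 6.8 = 40.8 Hz. Any sixth harmonic falls exactly in the envelope bin and adds or subtracts according to its phase. Averaging 150 epochs will not remove it, because it is also locked to the stimulus.

Could I simply center the rule on the group's mean difference? That would remove a common offset, but both effects may vary with each listener's binaural processing. You would risk excluding people for the very trait you are studying, distorting a correlation based on only 30 participants. Meanwhile, a poor electrode could degrade both conditions equally and pass the rule.

What would measure recording quality more directly? I would use residual noise in bins neighboring 6.8 and 40.8 Hz, omitting all switching harmonics. It reflects measurement uncertainty without depending directly on response size.

I therefore would not preregister any amplitude difference as normal. I would exclude on an absolute residual-noise ceiling, fixed from pilot recordings and applied to each condition, and report the envelope difference as a result. I expect good sessions to show similar noise across conditions, possibly with a smaller dichotic envelope response. I am unsure of that difference's direction and size, but confident that it cannot be assumed to reflect recording quality alone.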